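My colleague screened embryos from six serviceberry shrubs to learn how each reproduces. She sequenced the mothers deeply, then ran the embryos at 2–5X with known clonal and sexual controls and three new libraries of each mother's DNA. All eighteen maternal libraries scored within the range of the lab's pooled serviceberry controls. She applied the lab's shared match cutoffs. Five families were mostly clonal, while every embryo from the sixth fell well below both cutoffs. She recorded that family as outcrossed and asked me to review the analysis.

These scores come from comparing shallow embryo reads with a confident maternal genotype. Foreign alleles reduce agreement where the mother is homozygous, segregation reduces it where she is heterozygous, and technical error reduces both.

An entire family can falsely appear outcrossed when its mother's genotype gives unusually high error at low coverage. In that event, her own shallow libraries score poorly too. Here the sixth mother's three libraries were processed with the embryos and agreed with the pool. Her baseline is ordinary, and the shared cutoffs apply.

The routine analysis is therefore the right one:

1. Retain confident biallelic SNPs with at least 10–12 supporting reads, and thin them to one per kilobase.
2. Calculate each embryo's match at maternal homozygous and heterozygous sites separately, with at least 50 sites in each class.
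3. Use the shared cutoffs from fifth-percentile quantile regression on the controls, with coverage and control type tested as predictors. Control type matters because real clones can score slightly below maternal replicates.
4. Read a pass on both as a probable clone, remembering that a selfed unreduced egg can also pass.
5. Read failure at heterozygous sites alone as probable selfing, and failure on both as outcrossing. Failure at homozygous sites alone suggests an outcrossed unreduced egg or a genetically similar father.
6. Check borderline calls against flow cytometric embryo-to-endosperm ratios, ideally from the same harvest. Roughly 5% of clones will miss each cutoff by construction.

The sixth family's embryos are far below both lines, while their mother's DNA scores normally under the same treatment. I would approve the outcrossed call as written, without a separate threshold or more sequencing.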